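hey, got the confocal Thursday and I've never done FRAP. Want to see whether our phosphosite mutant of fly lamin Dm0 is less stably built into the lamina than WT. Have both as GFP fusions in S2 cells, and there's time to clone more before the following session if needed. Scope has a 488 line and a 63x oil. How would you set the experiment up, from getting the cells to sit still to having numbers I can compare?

Stick the cells to concanavalin A, bleach a short stretch of rim, and compare recovery at a fixed time. Use Thursday to learn the timescale, since wild-type lamin may barely recover. For the following session, clone both WT and mutant with the CaaX cysteine changed to serine. Dm0's farnesyl anchor can hold a poorly assembled mutant at the rim and keep it looking immobile, so matching curves on Thursday won't rule out a defect.

- Coat glass-bottom dishes with 0.5 mg/ml ConA, let them dry, and rinse. Let cells spread for 45 to 60 minutes, then image in medium at room temperature within about two hours.
- Pick dim interphase cells with smooth rims, matching brightness between constructs, because overexpression changes lamin behaviour.
- Focus on the nuclear equator with the 63x. Start with 0.5 to 1% 488 power, about 100 nm pixels and a pinhole of 1.5 to 2 Airy units, with nothing saturated.
- Take five prebleach frames, then bleach a roughly 2 µm stretch at full power. Adjust the iterations to remove 70 to 80% of the signal, and keep the settings identical thereafter.
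- Image every two seconds for 30 seconds, then every 30 seconds for 20 minutes. If both curves stay flat, go to an hour or more at longer intervals.

Focus drift is the main imaging trap, so use focus lock or small z-stacks, and let the dish settle on the stage. Following several positions at once saves a lot of time. Try a fixed sample first, which should show no recovery.

In Fiji, register the frames and measure the bleached rim, whole nucleus and background. Subtract background, divide the bleached signal by the whole nucleus (whole cell for cytoplasmic protein), then scale prebleach to 1 and the first postbleach frame to 0. Compare recovery at 20 minutes, fitting half-times and mobile fractions only if curves plateau. Aim eventually for 10 to 15 cells per construct on each of three days, treating days as replicates.

Faster or greater recovery supports weaker incorporation, but record the rim to nucleoplasm ratio too, as free protein inflates early recovery. Compare the serine versions with each other, since losing the anchor itself weakens the rim. Score their localization at 24 and 48 hours, and bleach rim, nucleoplasm and cytoplasm separately, with free GFP as a mobility reference. A difference only in this pair suggests the anchor was compensating. If time allows, also clone the opposite substitution (alanine or phosphomimetic) in both backgrounds, keeping GFP N-terminal so that intact CaaX is farnesylated.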